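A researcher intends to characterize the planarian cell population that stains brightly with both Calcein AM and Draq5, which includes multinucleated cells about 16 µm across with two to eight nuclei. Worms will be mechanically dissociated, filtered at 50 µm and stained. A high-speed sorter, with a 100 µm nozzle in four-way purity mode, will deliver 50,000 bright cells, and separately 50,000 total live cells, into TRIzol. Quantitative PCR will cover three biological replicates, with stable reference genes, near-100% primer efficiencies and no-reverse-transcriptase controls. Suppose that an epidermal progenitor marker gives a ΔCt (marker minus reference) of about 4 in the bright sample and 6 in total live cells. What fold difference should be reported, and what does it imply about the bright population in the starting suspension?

The ΔΔCt is 4 − 6 = −2, so the marker is about fourfold higher in the bright sample, relative to the reference genes.

Sorting could distort this if it selectively destroyed the large cells or altered their transcripts. However, a 16 µm cell is only about a sixth of the nozzle's width, both samples pass through the same sorter, and TRIzol lyses cells on arrival, preserving RNA even from those damaged in transit.

The fourfold enrichment therefore stands. The bright population in the starting suspension was enriched for this epidermal progenitor transcript, as an average across its multinucleated cells and any other cells sharing the gate.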